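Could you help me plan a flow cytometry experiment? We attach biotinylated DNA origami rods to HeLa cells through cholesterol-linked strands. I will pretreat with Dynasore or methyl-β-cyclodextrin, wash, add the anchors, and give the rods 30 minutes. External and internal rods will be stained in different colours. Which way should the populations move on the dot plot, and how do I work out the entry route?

Expect them to move down on both axes. You might anticipate a brighter surface as entry stops, but pretreated cells can bind fewer rods, even with a cholesterol anchor. Fewer bound rods then means less uptake, which is easily mistaken for a blocked pathway. Support for this comes from a narrow range of conditions, so measure the surface change for your rods without assuming its size.

1. Titrate each drug against viability and surface binding, and choose a dose that disturbs them as little as possible.

2. Keep buffer, treatment order and harvesting identical. In parallel tubes, measure anchor loading with a fluorescent complementary strand. Watch cyclodextrin especially, because it extracts membrane cholesterol and may interfere with your anchor.

3. Fix, saturate external biotin with one streptavidin colour, permeabilise, and add the second colour. An unpermeabilised tube should show almost none of the second.

4. Gate single cells, compensate, and subtract the background of stained cells given no rods. Calculate S = treated surface / vehicle surface and I = treated internal / vehicle internal. Do not compare raw values between dyes.

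5. Read the ratios together before naming any route. This is the step that matters most. If I is far below S, entry is probably impaired on top of any binding loss. If they are close, poor attachment may be the whole explanation.

6. Give vehicle cells a dilution series of rods and plot internal against surface signal. Uptake does not scale proportionally with binding, so I/S is only a rough guide. Look for treated samples that lie below vehicle cells of equal surface brightness.

7. Confirm any assignment with click-chemistry attachment, unanchored rods and a binding assay at 4 °C, where endocytosis is largely stopped.

If you later bind the rods before adding the drug, revisit the prediction, because they could then accumulate outside.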